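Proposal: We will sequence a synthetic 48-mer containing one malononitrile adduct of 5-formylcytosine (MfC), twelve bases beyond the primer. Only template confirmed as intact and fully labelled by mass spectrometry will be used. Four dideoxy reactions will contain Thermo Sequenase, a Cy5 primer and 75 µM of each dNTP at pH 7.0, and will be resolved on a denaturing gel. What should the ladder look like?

Review: Incomplete labelling would be the usual concern, but your mass spectrometry requirement disposes of it.

I am more interested in the enzyme having to cross a base with two possible partners. At such a base, the growing strands divide into two populations, in proportions set partly by the nucleotide supply. If one population is hard to extend, it accumulates as short product, whether or not any terminator has been incorporated.

The partners of MfC are A and G. Judging from the related KlenTaq, equal concentrations give A to roughly 60% of strands, although that figure describes insertion and doesn't tell us how many stall. I expect a normal ladder at first, then bands across all four lanes around position twelve, and less signal beyond. You could easily blame template folding, and you would lose the read at the very place you care about.

The particular fact to know is that Thermo Sequenase pauses after inserting A opposite MfC at pH 7.0, despite the adduct's reputation for reading as T. Please favour G by using 37.5 µM dATP and 150 µM dGTP, with dCTP and dTTP at 75 µM. Use 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP in the separate tubes, and incubate for two hours at 60 °C. Some ddGTP termination will occur at the adduct, so don't call it C. Include a lane without terminator, and if that still shows strong pausing, lower dATP and ddATP together.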